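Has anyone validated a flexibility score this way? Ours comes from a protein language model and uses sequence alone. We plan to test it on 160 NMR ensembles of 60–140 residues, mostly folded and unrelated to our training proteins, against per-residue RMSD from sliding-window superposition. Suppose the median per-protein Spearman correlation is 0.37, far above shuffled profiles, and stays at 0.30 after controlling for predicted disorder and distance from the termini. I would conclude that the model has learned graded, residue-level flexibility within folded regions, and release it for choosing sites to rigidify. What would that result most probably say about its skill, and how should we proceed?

I can't establish a precedent for this exact test, so I'll start with what the reference measures. Spread in an NMR ensemble reflects motion, but also how many restraints each residue had and how the structures were calculated. Exposed loops and glycines tend to have few restraints, while buried hydrophobic residues have many. Sliding-window superposition adds a geometric preference, because helices are tightly defined locally and superpose well, whereas turns and loops usually do not.

A language model readily picks up residue identity, secondary structure and burial. A score that merely distinguished loops from helices and strands could therefore plausibly reach 0.37 without knowing which loops actually move.

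Do the controls exclude that? Unrelated proteins make memorization unlikely, and 160 ensembles make chance an implausible explanation. Shuffling, however, destroys all structural pattern, so almost any structure-aware profile would beat it. Adjusting for disorder and terminal distance removes floppy tails, but leaves the contrast between ordered loops and regular structure largely intact. Retaining 0.30 is just what I would expect from that contrast too.

This matters for rigidification, where the useful skill is ranking candidate sites within similar structural surroundings. Anyone with a predicted structure can already find the loops.

My reading, with moderate confidence, is that the correlation is real but mostly reflects secondary structure and packing, with much weaker skill at graded flexibility. I would hold the release for site selection and make two checks. First, I would test whether the score adds anything within structural classes beyond a baseline of amino acid type, secondary structure and burial. Second, I would repeat that comparison against backbone order parameters from relaxation measurements, which report motion more directly. Unless it adds skill in both, I would release it only as a coarse indicator of local structural variability.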